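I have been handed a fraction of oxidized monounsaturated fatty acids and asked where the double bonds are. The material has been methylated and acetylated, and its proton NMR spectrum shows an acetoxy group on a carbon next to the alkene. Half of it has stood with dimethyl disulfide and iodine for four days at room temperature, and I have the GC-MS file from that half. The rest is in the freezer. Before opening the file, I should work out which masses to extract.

Allylic acetates mostly trade acetate for a methylthio group under these conditions, and they keep a double bond. If I searched for the usual adduct, I would miss the main products. Even after four days, I should expect about three fifths mono(methylthio) alkenes and only a quarter tris(methylthio) compounds.

So I will start 12 mass units below the starting ester, then look 94 above that for the tris compounds. Calling the masses of the groups flanking the three-carbon allylic unit R and R′, I need fragments at 86 + R and 86 + R′ for the thioethers, and at 60 + R and 60 + R′ for the tris compounds.

Sulfur lands at either end of the unit, so one acetate gives two isomers. They overlap, which means I must read spectra across each peak.

That only locates the unit. I will hydrogenate some frozen material over Adams' catalyst, before any hydrolysis, and locate the oxygen from the saturated acetoxy ester's alpha-cleavage ions. The original double bond joins the unit's other two carbons.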